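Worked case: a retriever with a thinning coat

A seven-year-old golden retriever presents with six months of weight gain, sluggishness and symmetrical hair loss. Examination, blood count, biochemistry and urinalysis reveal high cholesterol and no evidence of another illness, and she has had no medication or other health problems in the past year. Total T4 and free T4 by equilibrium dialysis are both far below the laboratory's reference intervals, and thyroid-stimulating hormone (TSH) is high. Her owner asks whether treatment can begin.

Before acting on low thyroid hormone results, consider whether another disease is suppressing them. In a dog ill with something else, both total and dialysis free T4 can be low despite a healthy thyroid. How often this happens differs widely between laboratories, and the evidence is limited. For such patients, check your laboratory's figures for sick euthyroid dogs with low total T4, and retest after recovery.

This retriever has no concurrent or recent illness and takes no drugs. There is no recovery to wait for, so the panel can be read in the usual way. Compatible signs, markedly low total and free T4, and raised TSH together support primary hypothyroidism.

Record her weight and begin levothyroxine at the labelled dose, given consistently in relation to meals. Recheck in about four weeks, measuring total T4 four to six hours after a dose, and adjust according to that result and her clinical response. Tell the owner that activity usually improves within a few weeks, whereas the coat may need several months.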